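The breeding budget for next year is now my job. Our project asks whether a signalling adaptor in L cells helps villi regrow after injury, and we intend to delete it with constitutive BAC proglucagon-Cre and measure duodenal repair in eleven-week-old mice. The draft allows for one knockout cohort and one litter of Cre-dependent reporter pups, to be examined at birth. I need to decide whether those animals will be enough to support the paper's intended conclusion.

The cage count depends on which cells lose the adaptor. In mouse small intestine, this driver labels most L cells, but it also labels GLP-1-negative mesenchymal cells within the villi. That label is undetected at birth, sparse by day 10 and present in adulthood. Our newborn litter would therefore reassure us while missing cells that are targeted in the animals we actually study. Borrowing a direct proglucagon promoter reporter wouldn't help, because it misses them too. It reads current or recent expression, while recombination is permanent and inherited.

I need to cost the following work.

1. I'll raise the validation animals to eleven weeks. They will be Cre-positive and Cre-negative littermates, all with the Cre-dependent reporter.
2. I'll have their duodenum stained for reporter and GLP-1, with separate tallies for epithelium and lamina propria. The later age and the extra compartment are the changes I must protect from any cuts.
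3. I'll allow additional sections for reporter with vimentin and reporter with α-smooth muscle actin, which is a workable way of describing the cells.
4. I'll have each cell classified by where it sits, its shape and whether it contains hormone. Neither mesenchymal marker stains all the labelled stroma, and vimentin appears in some L cells.
5. I'll accept labelled, GLP-1-negative mesenchymal cells in villus cores as stromal targeting if they occur only with Cre.
6. I'll check whether the stroma expresses the adaptor. If it is both labelled and expressing, a sensible further experiment is to see whether an epithelium-restricted driver gives the same repair phenotype.

Stromal labelling won't tell me whether losing this particular adaptor there affects repair. It does mean that one knockout cohort cannot assign the effect to L cells. I'm replacing the newborn litter with adults and setting aside cages for the second cross.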